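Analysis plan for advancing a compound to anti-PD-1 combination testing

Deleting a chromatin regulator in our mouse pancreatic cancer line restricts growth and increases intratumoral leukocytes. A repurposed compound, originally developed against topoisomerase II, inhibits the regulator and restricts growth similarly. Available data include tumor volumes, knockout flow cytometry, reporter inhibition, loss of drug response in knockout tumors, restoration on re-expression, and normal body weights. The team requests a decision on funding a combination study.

The compound's topoisomerase activity is the critical detail. Given systemically, it could harm the dividing lymphocytes on which anti-PD-1 relies, an exposure absent from the knockout. The existing controls cannot exclude this. Acriflavine, for example, can satisfy the same controls yet roughly halve tumor leukocytes and act without T and B cells, while Ago2 deletion raises infiltration and needs adaptive immunity. Funding will therefore depend chiefly on steps 2 to 4.

1. We will catalog the compound's other activities and allow for immune changes in either direction.
2. We will compare compound with vehicle, and knockout with wild type, in immunocompetent and Rag2-deficient mice. For each pairing, R will equal mean tumor volume with the intervention divided by mean control volume.
3. We will model log volume using intervention, host and their interaction. R moving toward 1 in deficient hosts, supported by the interaction, will indicate reliance on adaptive immunity. A similarly low R in both hosts will indicate independence from it, leaving an innate contribution possible.
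4. We will quantify CD45+ cells and subsets per milligram around treatment day five and at later harvests. The early sample will be primary because tumor size confounds it least.
5. If counts decline, we will analyze blood, spleen and treated knockout tumors. Depletion there will point beyond the target in cancer cells, although it will not distinguish off-target toxicity from inhibition of the host's own protein.
6. We will recommend the combination only if the compound matches deletion in both immune dependence and direction of infiltration. Otherwise, mechanistic claims will rest on genetics, and another inhibitor will be evaluated first.

Support for this kind of reversal is narrow, and findings differ among laboratories. These measurements will establish whether it occurs in our model. Failure of this compound would not rule out other inhibitors of the regulator.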